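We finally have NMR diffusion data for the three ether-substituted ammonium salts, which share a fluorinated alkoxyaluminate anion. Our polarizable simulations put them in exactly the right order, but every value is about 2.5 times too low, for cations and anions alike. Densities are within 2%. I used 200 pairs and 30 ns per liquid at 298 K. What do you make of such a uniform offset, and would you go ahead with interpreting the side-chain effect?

Yes, I would interpret the side-chain effect, using ratios between the salts and reporting the offset openly. Slowing both ions equally suggests that the model liquids are too viscous, probably through something they share. A factor of 2.5 corresponds to only about 2.3 kJ/mol in activation free energy, which good densities can easily hide.

I would check these in order:

- The shared anion may be too sticky or stiff. Confirm that its Lennard-Jones terms with the cation were scaled to remove implicit induction, and compare its torsions with quantum calculations. If the anions cluster more with Drudes than without, also compare your charges with atomic dipole moment corrected Hirshfeld (ADCH) charges. Electrostatic potential fits constrain buried atoms poorly, though ADCH may be no better for this anion. Apply any correction to all three salts.
- Finite box size lowers diffusion. Apply the Yeh-Hummer correction using the simulated viscosity, but expect only about 10 to 20%.
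- Water or convection can inflate NMR values. Karl Fischer titration and varying the diffusion delay will test these.

The quickest discriminator is one salt's viscosity. If the simulated value is two to three times the measured one, the force field is responsible. If it converges poorly, compare near 350 K.

Before interpreting, confirm that the log-log slopes of your mean squared displacements approach one, and that the differences between salts exceed the scatter across three replicates. If your explanation involves ether chains curling toward the ammonium center, validate those torsions too, since the right ranking alone cannot establish the mechanism.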